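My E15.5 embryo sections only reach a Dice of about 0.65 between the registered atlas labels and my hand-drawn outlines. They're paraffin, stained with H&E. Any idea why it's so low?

My best bet is a mismatch in shape. Paraffin processing shrinks embryonic tissue unevenly and distorts the ventricles, so follow the affine fit with a gentle nonlinear warp. Next, check cutting angle and developmental stage by reslicing the atlas and trying neighboring ages. H&E can also mislead intensity matching, so use the hematoxylin channel with mutual information.

Overlay the outlines and score each region separately. Errors around ventricles suggest distortion, while asymmetry or missing structures suggest the wrong plane or stage. If only small or thin regions score poorly, 0.65 may be reasonable, and boundary distance is a fairer measure.

Before tuning much, have a colleague outline five sections using the atlas definitions, since Dice also counts your drawing errors and your agreement gives a realistic target. If registration still falls short, add manual landmarks. If scores stay low despite good overlays, check for consistent drawing mistakes by outlining a few artificially warped atlas slices blind and comparing with their known labels.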